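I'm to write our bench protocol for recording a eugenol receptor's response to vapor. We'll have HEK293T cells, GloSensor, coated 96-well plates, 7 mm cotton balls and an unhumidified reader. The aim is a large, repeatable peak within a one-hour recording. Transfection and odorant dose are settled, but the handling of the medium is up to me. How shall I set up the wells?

My instinct is to clear the stimulus's path, but what I'd be clearing away is also what the detector lives in. Faster arrival is only a gain if responsiveness survives, and no diffusion estimate can tell me that.

Here I'd be discarding substrate along with the medium, and possibly letting the cells dry or become osmotically stressed. The mechanism isn't established, but shallow wells do respond less in this assay. I'd be writing poor sensitivity into everyone's experiments.

Since 20 µL gives only about a third of the peak that 50 µL does, I'll specify 50 µL, measured by pipette, in every well. Cells will load for two hours at 37 °C in CO2-independent medium with 4% reagent, then equilibrate under the cotton for 20 minutes. More medium might be better still, but until we've tested that, samples and controls all stay at 50 µL.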